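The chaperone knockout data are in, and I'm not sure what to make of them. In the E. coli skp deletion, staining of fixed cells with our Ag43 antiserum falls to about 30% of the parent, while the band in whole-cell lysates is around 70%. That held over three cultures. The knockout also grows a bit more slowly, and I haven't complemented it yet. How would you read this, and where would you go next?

My best guess is a modest drop in total Ag43 plus less efficient surface display. Taken literally, staining per unit protein is about 40% of the parent's. That fits Skp's role as a periplasmic chaperone, but I'd separate three explanations.

- Export or folding may be impaired, with some stalled protein degraded. Heat intact cells at 60°C for a few minutes to release the surface passenger domain, then blot supernatant and pellet. A smaller released fraction supports this.
- Fewer cells may be expressing Ag43, because it is phase variable. Look at individual cells: fewer bright ones suggests switching, whereas uniformly dimmer positives suggests a biogenesis or detection problem. Three cultures from one stock can share the same bias, and expressing flu from an inducible promoter removes it.
- The altered envelope may change antibody access or the response to fixation. Repeat the staining on live cells. If your protocol permeabilizes them, it isn't yet a surface measurement. Exported Ag43 might also adopt a conformation that hides epitopes, even from a polyclonal, so dim live cells wouldn't prove poor export. The heat release checks this because the blot detects denatured protein: a normal released fraction, without periplasmic leakage, points to poorer detection.

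I'd look at the single-cell pattern first, then do the heat release while building a low-copy skp complement, with empty vector in both strains. Complementation matters because the deletion could affect the downstream lipid A gene lpxD.

Mildly slower growth is unsurprising, so harvest at matched OD, and run a lysate dilution series to check that the 70% is within the blot's linear range.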